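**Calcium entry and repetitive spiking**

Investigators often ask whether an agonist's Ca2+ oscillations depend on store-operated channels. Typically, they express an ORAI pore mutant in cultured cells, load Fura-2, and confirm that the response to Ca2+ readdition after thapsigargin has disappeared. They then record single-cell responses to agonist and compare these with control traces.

This comparison needs a third group in which entry is truly absent. Add-back reports bulk Ca2+ accumulation, whereas oscillations need only enough influx to replace what is lost between spikes. A mutant can therefore eliminate the first signal and only partly inhibit the second.

The outcome depends on the construct and the cell. ORAI1-E106Q can leave HEK293 cells oscillating, inhibiting them less than E106A does, yet it largely silences HSG salivary cells. Establish the degree of block as follows.

1. Image control, mutant and zero-entry cells in parallel in 2 mM Ca2+. Gd3+ treatment or deletion of all three ORAIs supplies the reference, but deleting ORAI1 alone does not. Choose an agonist dose at which most controls oscillate, and match expression between mutants.
2. Challenge mutant cells with 5 µM Gd3+. Loss of the remaining spikes suggests that residual entry maintained them. Triple knockouts show no additional inhibition. These first two steps carry most of the interpretation.
3. Apply thapsigargin after the agonist to pair each cell's pattern with its maximal entry.
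4. Sort the traces. Oscillating cells spike repeatedly and return to baseline, plateau cells hold at least 25% of their initial peak for five minutes, and nonresponders spike once at most. Give all fractions per coverslip and the frequency among oscillators, because weaker entry can convert plateaus to oscillations.
5. Where responses run down, repeat with 1 mM Gd3+ to prevent both entry and extrusion. Recovered oscillations indicate functional release and reuptake.

Continued spiking alone demonstrates neither a failed construct nor ORAI independence. It also does not guarantee NFAT translocation, which needs its own assay.

Residual influx with mutants is inferred from short recordings of carbachol-stimulated HEK293 cells, so repeat these controls for other cells and agonists. Plateaus under strong stimulation require substantial influx and should follow the add-back more closely.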